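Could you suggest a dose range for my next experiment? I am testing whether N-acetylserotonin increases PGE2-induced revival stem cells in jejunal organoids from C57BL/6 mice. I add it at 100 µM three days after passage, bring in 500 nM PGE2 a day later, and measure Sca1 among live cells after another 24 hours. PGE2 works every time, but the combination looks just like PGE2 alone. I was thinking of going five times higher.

Your first addition comes three days after passage, just as the culture's own burst of YAP activity fades. An enhancer that preserves this activity may then have little left to preserve, although PGE2 continues to work and makes the assay look sound. Keep 100 µM for now and start on Day 1. Refresh with or without PGE2 on Day 2, and harvest on Day 3 with age-matched vehicle controls. Include 500 µM melatonin to confirm that enhancement is detectable. Your compound may not share melatonin's dependence on timing, so retain a late arm for comparison.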